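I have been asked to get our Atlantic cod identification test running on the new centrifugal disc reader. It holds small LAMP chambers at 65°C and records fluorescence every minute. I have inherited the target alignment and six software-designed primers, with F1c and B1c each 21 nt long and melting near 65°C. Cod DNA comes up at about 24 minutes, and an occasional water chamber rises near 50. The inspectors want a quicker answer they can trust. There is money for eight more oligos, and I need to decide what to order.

Eight oligos buys four FIP/BIP pairs. My instinct is to shuffle a base or two while keeping the software happy, but that would only sample designs like the one I have. Much shorter F1c and B1c segments often run faster or cleaner. They form stems by folding back within one strand, so a two-strand Tm probably undersells their stability, and shorter primers may interact less. That reasoning applies in a disc as it does in a tube.

So I will spend the order on a ladder, cutting both segments from their 5′ ends. Cutting just one may leave more background. F2, B2, the outer primers and the loop primers stay as they are.

I will calculate nearest-neighbor Tm for each stem alone and aim for 17 nt at 57°C, 15-16 nt at 52°C, 14 nt at 47°C and 12 nt at 40°C. AT-rich stems get extra bases, and I should expect calculators to disagree by several degrees. The bottom rung looks absurd, but some sets only clear up there. Around 10 nt I would expect to lose speed. Before ordering, I will check the full FIP and BIP strictly for dimers, since they are the longest and most concentrated primers.

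Every pair gets replicate positives and no-template chambers for 90 minutes. I cannot skip rungs, because the response to length is irregular. Each pair takes the grade of its worst blank: minimal signal, weak endpoint signal, amplification after 45 minutes, or amplification before 45. I will keep the fastest pair in the cleanest grade, even if a dirtier one beats it. If none is clean, I need another target site.

The winner then faces about 20 negatives and a dilution series in fish extract. These ranges rest on limited evidence, our mix could shift them, and I cannot assume the detection limit is unchanged.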